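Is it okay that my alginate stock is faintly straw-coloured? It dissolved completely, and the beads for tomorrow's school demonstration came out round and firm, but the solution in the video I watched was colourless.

Yes, that's perfectly normal. Alginate is extracted from brown seaweed, and traces of natural coloured compounds often leave the solution pale yellow or straw-coloured. The one in the video was probably a more refined grade or a weaker solution. Complete dissolution and round, firm beads show that yours is working as it should.

Keep the stock covered in the fridge overnight, which also lets air bubbles escape. Take it out about an hour before the demonstration, as it is thicker and harder to drip when cold. If you'd like the beads to show up from the back of the room, stir a few drops of food colouring into the alginate.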